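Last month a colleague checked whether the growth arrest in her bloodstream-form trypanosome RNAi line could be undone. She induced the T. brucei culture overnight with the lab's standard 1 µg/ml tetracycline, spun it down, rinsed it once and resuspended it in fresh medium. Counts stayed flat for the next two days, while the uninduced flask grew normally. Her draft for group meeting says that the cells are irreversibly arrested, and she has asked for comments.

Flat counts like these can arise because cells are permanently damaged, because recovery is slow, or because enough inducer survives the rinse to maintain RNAi. Arrest can require only about 2 ng/ml tetracycline, so retaining a fraction of a percent of her dose might suffice. That does not prove carryover occurred, but her experiment cannot exclude it.

The most useful change is to repeat with doxycycline at the lowest dose that arrests completely. She should bracket 300 pg/ml in roughly threefold steps from 30 pg/ml to 3 ng/ml, using tetracycline-free serum and including uninduced and standard-induction flasks. The right dose is the smallest that tracks the standard in every repeat. At such levels doxycycline, for all its potency, clears well enough to permit regrowth. It is also reportedly steadier than dilute tetracycline, although the evidence is slight and comes from one line.

She should then induce for 12 hours, wash in 20 ml of medium, and measure counts and target mRNA for three days or more. Any regrowth should be reinduced to exclude escape. For now, the draft should say only that growth did not resume within two days.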